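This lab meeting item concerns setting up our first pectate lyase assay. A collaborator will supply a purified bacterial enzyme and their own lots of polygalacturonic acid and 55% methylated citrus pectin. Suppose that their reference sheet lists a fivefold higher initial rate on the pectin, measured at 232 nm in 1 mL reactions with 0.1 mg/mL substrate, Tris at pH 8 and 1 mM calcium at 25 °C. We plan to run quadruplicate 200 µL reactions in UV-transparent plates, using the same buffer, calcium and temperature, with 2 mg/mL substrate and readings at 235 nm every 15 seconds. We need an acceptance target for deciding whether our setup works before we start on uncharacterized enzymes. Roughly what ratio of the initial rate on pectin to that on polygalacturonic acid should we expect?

It is tempting to say fivefold, so let's see what we have changed. The enzyme and substrate lots are the collaborator's own. Moving from 232 to 235 nm barely matters on this broad absorption band, and the shorter path cancels in a ratio. But we have raised the substrate 2/0.1 = 20-fold.

That matters because fivefold need not be a constant of the enzyme. At low concentration, rates reflect both binding and turnover, whereas near saturation they mainly reflect turnover. We know neither Michaelis constant.

Our substrates also bind the calcium that the enzyme needs. At about 176 g per mole of residues, 2 g/L polygalacturonic acid gives 2/176 ≈ 0.011 M carboxylate, or 11 mM, against 1 mM calcium. The reference had only 11/20 ≈ 0.55 mM. Our pectin would carry roughly 0.45 × 11 ≈ 5 mM and generally binds calcium less tightly. So the same added calcium probably leaves much less free, and different amounts with each substrate. Polygalacturonate could also aggregate and scatter light.

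Could we predict the net shift? Calcium depletion might penalize polygalacturonic acid more and raise the ratio, while saturation could shrink or even reverse the preference. Adding calcium to compensate risks a gel. We therefore have no defensible target at 2 mg/mL.

Would the reference concentration give enough signal? Cleaving 5% of 0.55 mM residues yields about 0.028 mM product. With an extinction coefficient near 4.6 per mM per cm and a 0.55 cm path, we get 0.028 × 4.6 × 0.55 ≈ 0.07 absorbance units, which is modest but measurable.

Let's run the acceptance test at 0.1 mg/mL, with enzyme dilute enough for linear initial slopes and enzyme-free blanks for each substrate. There we can be fairly confident of about fivefold, taking fourfold to sixfold as a provisional window.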